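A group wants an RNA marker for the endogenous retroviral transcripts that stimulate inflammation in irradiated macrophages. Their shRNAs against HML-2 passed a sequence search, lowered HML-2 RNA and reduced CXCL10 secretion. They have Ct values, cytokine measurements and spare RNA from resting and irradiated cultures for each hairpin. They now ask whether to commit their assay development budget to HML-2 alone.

Most people would choose HML-2 because silencing it reduced CXCL10. But sensors respond to double-stranded RNA summed across families. If family i supplies amount aᵢ and retains fraction fᵢ, the loss is Σaᵢ(1 − fᵢ). Crediting HML-2 alone assumes that every other fᵢ equals one. Sequence searches cannot establish that, because weakened inflammatory signaling might quiet unrelated families, although this feedback is unproven.

Therefore, measure about five other expressed families, including distant ones, for each hairpin and condition. Approximate fᵢ by 2^(−ΔΔCt), using reference genes and non-targeting controls. Any family that falls remains a candidate marker.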